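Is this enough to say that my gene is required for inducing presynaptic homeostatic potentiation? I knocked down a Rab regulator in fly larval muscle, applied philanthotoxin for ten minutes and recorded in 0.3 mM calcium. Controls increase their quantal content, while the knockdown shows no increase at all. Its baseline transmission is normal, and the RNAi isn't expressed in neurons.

Not yet. Even a total block from a muscle-only knockdown can vanish at physiological calcium. Redo both genotypes, with and without toxin, at 1.5 mM, using two-electrode voltage clamp and unchanged magnesium. See whether toxin raises quantal content (mean evoked divided by mean miniature amplitude). If so, incubate at 0.3 mM, move to 1.5 mM and record straight away. Full compensation then argues for intact induction with calcium-sensitive expression. Some mutants fail at both concentrations, so you have to test yours. For now, claim only a failure at 0.3 mM.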